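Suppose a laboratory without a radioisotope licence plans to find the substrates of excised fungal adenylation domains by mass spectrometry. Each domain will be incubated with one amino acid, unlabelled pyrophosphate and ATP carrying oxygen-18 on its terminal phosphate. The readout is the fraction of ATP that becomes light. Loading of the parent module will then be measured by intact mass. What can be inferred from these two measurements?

Adenylation converts amino acid and ATP into adenylate and pyrophosphate. Light ATP appears only when this runs backwards, so the readout requires reversal, just as radioactive exchange does. A functional domain can give no exchange signal, so zero does not establish inactivity.

We therefore need a product of the forward step alone. Hydroxylamine converts the adenylate into a hydroxamate, which forms a coloured iron complex. Incubate 10 µM enzyme, 5 mM substrate, 10 mM ATP, 15 mM MgCl2 and 150 mM hydroxylamine in 75 mM Tris, pH 8.0, for 16 h at 30 °C. Add an equal volume of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl, centrifuge, and read at 540 nm against blanks.

Next, loading n residues adds n × (amino acid mass − 18 Da). With excess substrate, a fungal glycine-activating module attaches several within minutes, hiding n = 1. Limiting the supply largely restores that peak but understates chain building.

Accordingly, rescreen every silent domain by trapping, then measure its holo module with two equivalents each of amino acid and ATP, and also with 1 mM amino acid and 5 mM ATP.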